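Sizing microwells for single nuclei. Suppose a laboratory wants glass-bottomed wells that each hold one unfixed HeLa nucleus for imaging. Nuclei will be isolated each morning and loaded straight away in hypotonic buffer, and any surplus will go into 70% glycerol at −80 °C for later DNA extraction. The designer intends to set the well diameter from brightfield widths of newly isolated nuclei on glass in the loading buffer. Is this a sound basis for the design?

A reference dimension is useful when it describes the objects that will enter the device. Fresh dimensions fail that test for HeLa nuclei recently diluted out of frozen 70% glycerol, which fall short by around a quarter in width and a third in height. Here, however, the frozen material is destined for DNA extraction. Both the measured nuclei and the loaded nuclei are fresh and share a buffer, so the widths apply directly.

The usual procedure follows. Calibrate the microscope with a stage micrometer, and measure intact nuclei from several isolations to capture everyday variation. Choose a diameter slightly above the upper end of the width distribution, but below twice the width of the smaller nuclei, so that two rarely settle side by side. Fabricate a small array with that diameter and its neighbouring sizes, load it, and count the empty, single and double wells.

The designer should use the fresh widths unadjusted and adopt the diameter that gives the best single occupancy.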